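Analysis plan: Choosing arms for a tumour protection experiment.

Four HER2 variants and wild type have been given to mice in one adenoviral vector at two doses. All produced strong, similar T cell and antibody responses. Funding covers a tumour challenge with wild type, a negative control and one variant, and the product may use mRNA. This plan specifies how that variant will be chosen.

Ordinarily the highest adenoviral mean would decide, but that ranking may be noise. A potent vector can conceal real advantages at both doses, perhaps because each transduced cell makes surplus antigen.

Selection will therefore rest on an added comparison using mRNA in lipid nanoparticles, injected intramuscularly as prime and boost. Starting from 1.5 µg, we will find a dose at which wild type is measurable but clearly weaker than with adenovirus.

Group size will follow n ≈ 16(s/log10 F)², with s the standard deviation of log10 responses and F a twofold gain, and will be increased for four comparisons. The primary endpoint will be the T cell response to wild-type HER2. Ratios to wild type and adjusted confidence intervals will be reported separately by platform.

The strongest reproducible winner will advance if it is no worse in adenovirus and binds conformation-specific antibodies. Variants with upper limits below two will be eliminated, and unresolved ones retained.

Evidence for this masking is narrow, and the challenge itself must establish protection in the intended platform.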